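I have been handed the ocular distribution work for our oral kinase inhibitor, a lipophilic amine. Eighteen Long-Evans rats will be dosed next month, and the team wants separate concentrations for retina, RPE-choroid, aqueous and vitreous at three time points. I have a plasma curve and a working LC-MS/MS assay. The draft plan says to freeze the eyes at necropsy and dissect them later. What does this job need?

Thawed retina will carry pigment, and if that tissue is a hundredfold richer in drug, 1% contamination doubles my answer. I need firmer layers. I will draw both fluids before enucleating, fix each globe in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, then lift off the retina.

Will drug wash out? Pigmented eyes should keep most of it, though albino tissue can lose half. The evidence is thin, so I will first compare fixed and fresh fellow eyes, keeping retina, RPE-choroid and sclera together. That still cannot exclude movement between layers.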